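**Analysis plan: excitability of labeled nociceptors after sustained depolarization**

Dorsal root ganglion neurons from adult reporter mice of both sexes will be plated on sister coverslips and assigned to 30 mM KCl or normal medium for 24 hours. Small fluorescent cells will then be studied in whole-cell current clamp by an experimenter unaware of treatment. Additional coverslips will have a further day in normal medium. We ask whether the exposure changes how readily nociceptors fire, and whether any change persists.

**Rationale.** Square pulses may elicit an initial spike faster than sodium channels inactivate, concealing a reduced ability to fire. Ramps allow inactivation to develop and should be more revealing. This mechanism is inferred, and step rheobase may also rise in labeled nociceptors, so every neuron will receive both waveforms.

**Acquisition.** Recordings will be made no later than one hour after washout. After measuring resting potential and input resistance, we will maintain cells at −60 mV. Ramps fixed at 1 s will increase by 10 pA per sweep, ending at reliable firing or a 1 nA limit. Pilot controls must show that most cells fire below this limit. We will next determine step rheobase with 1 s pulses spaced 10 pA apart, and record responses at one, two, three and four times that value.

**Primary outcomes.** These will be ramp rheobase and the proportion of neurons firing to any ramp. Proportions will be compared by Fisher's exact test. Rheobases will be compared by a rank test, with nonresponders censored at the limit and tied above all responders. A second comparison will include responders only, recognizing that it will tend to underestimate the effect.

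**Inclusion.** Silence during ramps will never by itself justify exclusion. A spike to a subsequent step will identify that silence as accommodation rather than a failed recording.

**Secondary outcomes.** We will report step rheobase, voltage threshold, and the half-width and fall time of the first spike. Spike counts will be compared at every multiple, since weaker steps may show no difference. Firing will be categorized as single, repetitive or delayed, the last requiring a latency of 100 ms or more at rheobase.

**Recovery and interpretation.** The recovery group will undergo identical testing alongside controls matched for days in culture. Higher ramp rheobase or fewer ramp responders will be read as reduced excitability, even if step rheobase is unchanged.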